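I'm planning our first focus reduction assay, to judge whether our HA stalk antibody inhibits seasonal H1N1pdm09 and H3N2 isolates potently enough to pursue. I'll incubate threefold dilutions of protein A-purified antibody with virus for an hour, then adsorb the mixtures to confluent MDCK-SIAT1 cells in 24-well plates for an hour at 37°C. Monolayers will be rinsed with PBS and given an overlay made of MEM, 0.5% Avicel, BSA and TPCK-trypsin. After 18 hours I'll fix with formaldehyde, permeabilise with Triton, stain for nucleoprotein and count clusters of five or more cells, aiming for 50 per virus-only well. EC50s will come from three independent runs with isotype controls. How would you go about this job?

What does a virion meet over these 20 hours? It spends the first hour collecting antibody on its HA stalks. It can still bind sialic acid, so it enters an endosome, where antibody carried in with it can block the acid-triggered change needed for fusion. The preincubation therefore gives entry inhibition a fair chance.

The rinse then removes the free antibody, and the overlay as listed contains none. A virion that is still at the surface may lose some of its bound antibody. More importantly, any cell that does become infected makes fresh HA and releases progeny into antibody-free medium for the rest of the assay. Stalk antibodies can also act at these later stages, by hindering HA cleavage, obstructing neuraminidase and release, and neutralising progeny before they enter neighbouring cells. Your threshold of five cells depends on that spread, yet the antibody is absent while it happens. The EC50 could be reproducible, with clean isotype controls, and still make a useful antibody look too weak to pursue.

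I am less worried about the other materials. MDCK-SIAT1 cells suit recent isolates of both subtypes, and BSA will not inhibit trypsin as serum would. Protein A purification removes most nonspecific inhibitors, and intact IgG should largely withstand the usual low trypsin concentration. Avicel limits convection while letting antibody diffuse. Eighteen hours allows roughly two or three replication cycles, enough for small foci, and nucleoprotein staining does not compete with stalk binding. Fc-mediated protection will go unmeasured, but your question concerns direct inhibition.

I would make one change: include antibody in the overlay at the same concentration as each well's inoculum, doing likewise for the isotype control. I am fairly confident that leaving it out risks understating potency, although the size of the effect will depend on the antibody and isolate.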